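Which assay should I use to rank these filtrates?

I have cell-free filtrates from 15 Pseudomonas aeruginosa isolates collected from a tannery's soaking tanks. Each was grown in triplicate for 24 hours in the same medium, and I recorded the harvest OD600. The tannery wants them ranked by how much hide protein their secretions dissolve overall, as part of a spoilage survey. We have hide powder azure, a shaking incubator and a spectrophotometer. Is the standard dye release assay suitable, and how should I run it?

Use hide powder azure and rank the filtrates by dye release. The substrate causes trouble when people use it to decide whether an isolate has lost LasR-regulated protease activity. Some lasR mutants still digest hide well despite weak casein and elastin degradation, so that classification needs both of those substrates, even if hide powder works for a reference pair. Your tannery is asking about overall digestion of hide. Any enzyme that dissolves it contributes to the quantity you want, whatever regulates that enzyme.

1. Dilute the filtrates with growth medium to a common harvest OD600 equivalent, so that heavier growth does not decide the ranking. Avoid repeated freezing and thawing.
2. Weigh equal portions of substrate into tubes. A reasonable starting mixture is 10 mg with 900 µL of Tris buffer at pH 7.5 and 100 µL of filtrate.
3. Prepare blanks with sterile medium and negative controls with filtrate heated for 10 minutes at 95°C. For pigmented filtrates, also prepare a tube without substrate to measure their own color.
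4. Run a short time course at 37°C with dilutions of an active filtrate. Choose conditions under which the signal rises steadily and plenty of powder remains.
5. Incubate all samples for that time, shaking enough to keep the powder suspended.
6. Chill the tubes, centrifuge promptly and read the supernatants at 595 nm. Subtract the background, and dilute and rerun any filtrate beyond the usable range.
7. Express activity relative to one reference filtrate included in every run. Rank the isolates by the mean of their three cultures and show the scatter, treating differences within that scatter as unresolved.

Report the result as bulk hide-degrading activity under your growth and assay conditions. Rates in the tanks may differ with temperature, salt and pH, but the substrate suits the question you were given.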